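Dear colleague,

When you dictate one part of a model, any mistake in it is charged to the parts you estimate.

Physiologists calibrate voltage-sensitive dyes by raising potassium around cells and calculating the voltage at each step. If they assume too much sodium and chloride permeability, the calculated range shrinks. The dye seems oversensitive, and later responses are underestimated, although the calibration looks smooth.

Chemists fit magnetic resonance spectra to learn how quickly an electron hops between two sites. Borrowing a line width from a single-site molecule ignores the narrowing that hopping causes, which probably spoils the fit and may inflate the rate. In both cases, an untested input contaminates the answer.

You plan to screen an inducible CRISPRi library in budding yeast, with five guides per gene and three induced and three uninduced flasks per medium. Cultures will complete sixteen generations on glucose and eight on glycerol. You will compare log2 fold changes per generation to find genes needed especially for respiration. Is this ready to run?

Your dictated input is that twice the generations means twice the depletion, and your estimate, like the dye's sensitivity or the hopping rate, must accommodate it. If depletion levels off, genes needed everywhere will seem especially important on glycerol. Slow onset of knockdown would do the reverse. For your yeast library this is only a suspicion.

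Harvest at equal generations if you can. Otherwise, plot glucose fold changes against glycerol ones, and divide only if they form a straight line of slope two. If they don't, estimate each strain's doublings as n = m + log2((x + 0.5)/b), where m is culture generations, x is induced counts per million and b is the uninduced mean. Align these across all induced samples by cyclic LOESS to obtain n*. Rebuild counts as b × 2^(n* − m), restore the read totals and round, then test the interaction between medium and knockdown.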